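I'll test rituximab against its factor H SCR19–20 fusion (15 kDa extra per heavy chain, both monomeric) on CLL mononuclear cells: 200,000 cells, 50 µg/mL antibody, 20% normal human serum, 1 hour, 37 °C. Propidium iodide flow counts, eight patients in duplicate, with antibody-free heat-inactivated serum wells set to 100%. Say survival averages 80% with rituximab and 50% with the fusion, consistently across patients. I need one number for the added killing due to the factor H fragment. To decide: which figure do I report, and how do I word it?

Counting propidium iodide-negative cells measures intact survivors, so both permeabilised and disintegrated cells register as losses. Active serum alone could cause some loss relative to the heat-inactivated reference, but that background is shared by both arms and cancels on subtraction. It does make a claim of "2.5 times the killing" unsafe, because the 20% and 50% losses may both include it.

If the fragment were inert, could extra bulk produce the same result? Complement lysis depends on CD20 binding, Fc clustering and C1q recruitment, and an inert appendage is more likely to leave these unchanged or hinder them. Aggregates could activate complement, but both proteins are monomeric. Equal mass also supplies roughly 17% fewer fusion molecules, which matters little at this probably saturating dose and cannot favour the fusion. An inert fragment should therefore leave survival near 80% or higher, far from 50%.

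The figure to report is 30 percentage points, with a confidence interval from the eight paired patient differences. Suitable wording is: "Fusing factor H SCR19–20 to rituximab increased killing of CLL mononuclear cells by 30 percentage points, reducing mean survival from 80% to 50% in 20% normal human serum, normalised to antibody-free, heat-inactivated serum controls."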